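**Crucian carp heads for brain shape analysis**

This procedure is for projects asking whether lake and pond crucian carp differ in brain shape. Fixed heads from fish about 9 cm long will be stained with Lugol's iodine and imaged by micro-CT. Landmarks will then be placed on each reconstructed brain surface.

Most people would stain the head whole and watch for artefacts from bone. However, lenses stain intensely and can cause artefacts too, although this rests on informal experience with goldfish and bamboo sharks.

1. **Test first if eyes matter or heads are irreplaceable.** Scan a stained spare, remove its lenses, and immediately rescan with identical settings. An unchanged brain means eyes can stay whole. If artefacts there vanish, dissect the heads you can.
2. **Otherwise, remove both lenses before staining.** Nick each corneal margin, cut the suspensory ligament and lens muscle, and extract the lens, leaving the eye cup. This cheaply gives usable scans.
3. **Stir in aqueous 1% iodine and 2% potassium iodide (w/v) at room temperature.** Start with 50 mL, changed daily for 4 days, which suits similarly sized goldfish.
4. **Scan at each change,** because uptake is uneven.
5. **Correct measurements regionally,** because widths shrink by a tenth to a quarter.
6. **Inspect slices near the orbits,** because artefacts could mislead landmarking. Accept sharply edged, evenly stained brains without streaks or distorted grey values.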